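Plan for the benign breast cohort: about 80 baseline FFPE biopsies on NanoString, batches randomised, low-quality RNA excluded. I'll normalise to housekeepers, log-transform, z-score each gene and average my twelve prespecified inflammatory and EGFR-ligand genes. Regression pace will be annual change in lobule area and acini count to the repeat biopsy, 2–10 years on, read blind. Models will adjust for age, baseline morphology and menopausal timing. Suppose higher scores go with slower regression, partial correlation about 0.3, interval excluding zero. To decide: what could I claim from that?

Let's begin with what the counter sees, which is transcripts from the whole section relative to housekeepers. Our score can rise because cells express more, or because the section holds more epithelium or leucocytes.

If signalling were irrelevant, could we still get 0.3? An epithelium-rich biopsy might score highly and also mark a breast that stays well developed. Adjusting for baseline morphology, age and menopause should remove much of that, though lobule size captures composition imperfectly. To explain everything, the remainder would need correlations of roughly 0.55 with both score and pace. A partial contribution is more plausible.

Older blocks could also have poorer RNA and longer follow-up, but quality exclusion and housekeeper normalisation make an artefact that large unlikely.

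We can therefore claim that a higher prespecified tissue expression score is modestly associated with slower subsequent regression, after those adjustments, among women who had a repeat biopsy. It explains about 9% of the remaining variance, and the correlation's interval is roughly 0.1 to 0.5. That doesn't establish causation, pathway activation or useful individual prediction. To attribute it to higher expression per cell, we would need epithelial and immune fractions or in situ staining.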